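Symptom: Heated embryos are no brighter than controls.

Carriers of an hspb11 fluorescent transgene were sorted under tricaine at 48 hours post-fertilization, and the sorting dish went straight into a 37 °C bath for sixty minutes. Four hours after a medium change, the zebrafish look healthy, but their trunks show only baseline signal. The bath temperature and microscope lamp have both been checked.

Flat readings like these arise when anesthetic travels with the embryos into the bath. The likely trigger for this reporter is heat-provoked muscle hyperactivity, so sedated fish stay dim despite reaching the right temperature.

Wash out tricaine after sorting and wait for normal movement before heating. Reapply it only for imaging, 4–5 hours afterward. To verify the diagnosis, include heated and unheated sets both with and without the drug, each containing 20–30 embryos. The heated-to-unheated ratio of mean fluorescence should climb above one in mobile fish and remain around one in sedated fish.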